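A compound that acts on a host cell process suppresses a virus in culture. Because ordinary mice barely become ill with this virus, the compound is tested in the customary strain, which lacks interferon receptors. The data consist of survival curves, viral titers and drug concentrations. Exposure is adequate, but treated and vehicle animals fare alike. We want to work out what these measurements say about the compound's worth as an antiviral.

Start with how a treated titer arises. The drug changes a host process, and the cell's response restricts the virus. As a simple model, write the log reduction as R = A + B, where A needs no interferon signaling and B requires it.

Wild-type hosts can show A + B, whereas receptor-deficient hosts show only A. A null result in these mice therefore says nothing about B, which could be the entire effect. Knowing the target does not set B to zero, since even endoplasmic reticulum stress may rely on interferon downstream. To estimate B, you need both genotypes.

1. Prepare bone marrow-derived macrophages from the deficient strain and from wild-type mice. Infect them under matched conditions with vehicle or nontoxic drug concentrations, and measure viral RNA and infectious titer.
2. Confirm that wild-type cells support enough replication to reveal inhibition.
3. Calculate R = log10(vehicle titer / treated titer) within each genotype, because baselines can differ. The difference between the two values estimates B. Test it as the genotype-by-treatment interaction on log titers.
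4. If only wild-type cells respond, the animal result is inconclusive, so hold the decision. If both respond, failure at adequate exposure is more credible. If neither does, the effect may be limited to certain cell types.
5. Because strain background can also contribute to the difference, confirm its cause with receptor blockade or background-matched knockouts.
6. Seek efficacy where interferon works, such as in primary human cells. An immunocompetent model of another virus can support the regimen but cannot establish efficacy against yours.
7. Test the mechanism by reversing it, including a group given the reversing agent alone, which might itself protect.

The evidence for such dependence comes from one drug in unmatched strains, so step 5 matters. None of this excuses toxicity or significantly worse disease. A positive B leaves the compound unresolved in vivo, warranting further tests but not advancement.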